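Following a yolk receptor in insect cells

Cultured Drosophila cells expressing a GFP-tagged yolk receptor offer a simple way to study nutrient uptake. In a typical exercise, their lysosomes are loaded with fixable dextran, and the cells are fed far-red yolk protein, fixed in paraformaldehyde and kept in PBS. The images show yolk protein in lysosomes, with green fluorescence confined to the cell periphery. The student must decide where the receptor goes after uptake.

Permeabilize a fixed dish before interpreting the images, using 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image it alongside an untreated dish in neutral buffer at identical settings, and compare background-subtracted GFP in dextran-positive compartments. Acid quenches GFP, and lysosomal GFP can remain invisible despite fixation and neutral storage, mimicking recycling or degradation. Signal that emerges after treatment shows that the tag arrived but was masked. Residual acidity is an unproven explanation, and the evidence is narrow, so this comparison checks whether masking occurs in your cells.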